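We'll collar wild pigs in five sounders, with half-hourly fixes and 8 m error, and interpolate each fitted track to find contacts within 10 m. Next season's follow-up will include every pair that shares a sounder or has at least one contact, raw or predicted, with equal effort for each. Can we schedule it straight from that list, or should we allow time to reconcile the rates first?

Fitting companions separately, with error so close to the contact distance, can depress their rates, probably because the smoothed tracks shift apart. That may well happen to your pigs. To mislead your scheduling, however, an erased contact would have to remove a pair or reduce its share of effort.

Under your rule it can do neither. Sounder-mates qualify automatically, any other pair seen together in the raw fixes stays in, and effort doesn't depend on rate. Reconciling the rates would leave you with the same list. Combine the qualifying pairs, remove duplicates, and draw up the schedule as planned.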